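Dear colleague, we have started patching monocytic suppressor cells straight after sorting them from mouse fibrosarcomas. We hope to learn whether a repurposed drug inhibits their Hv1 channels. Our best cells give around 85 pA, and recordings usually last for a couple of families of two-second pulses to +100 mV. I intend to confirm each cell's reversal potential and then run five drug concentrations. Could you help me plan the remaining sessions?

Small signals like yours come from tiny cells with low proton current density. Their tails are so faint that leftover leak shifts reversal toward zero, so your confirmation would exclude valid cells. Long pulses may be shortening your recordings, which you can check by comparing protocols.

Use strongly buffered, impermeant-ion solutions, pH 6.2 inside and 7.4 outside. Holding at −80 mV, apply a two-second ramp spanning −60 to +150 mV every 12 seconds. For each sweep, extrapolate a line through the straight, subthreshold −60 to −30 mV portion and subtract it. Average two or three corrected values near +145 mV.

Qualify cells by steady leak and baseline, current clearly beyond subtraction error, and reversible shrinkage through bath pH 6.4, 6.2 and 5.7.

Try just one or two concentrations per cell at pH 7.4, expressing plateau current relative to baseline alongside time-matched vehicle. Finish with 200 µM ClGBI, which should leave about a quarter. Use transfected cells to check indirectly for gating or internal pH changes, since both can masquerade as block.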